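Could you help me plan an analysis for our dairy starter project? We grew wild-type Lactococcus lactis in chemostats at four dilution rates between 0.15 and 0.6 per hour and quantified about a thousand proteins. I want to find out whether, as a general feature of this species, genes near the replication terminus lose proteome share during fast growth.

The standard route would be to correlate your own slopes with position, but slopes from one study often have unreliable signs and can mask or invert a weak chromosomal gradient. I would make your experiment one contribution among several.

Collect all wild-type, steady-state L. lactis datasets covering a twofold or wider growth range, aiming for dozens of conditions. Convert them to copy fractions on a shared reference genome. Keep genes detected in at least half of a dataset's conditions, and try zeros both as missing and with a pseudocount near 10⁻⁸.

Fit ln(fraction) against growth rate per dataset, with three conditions at minimum. Merge the slopes k by their standard errors, as Σ(k/SE²)/Σ(1/SE²), for genes in most datasets. Make sure lucky four-point fits do not dominate.

Report sign agreement and each source's gradient. Then recompute the positional correlation from about 100 random condition subsets at each of several sizes. Continued strengthening means you are probably understating it. The benefit of extra conditions is established in few species, so this check matters for yours.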